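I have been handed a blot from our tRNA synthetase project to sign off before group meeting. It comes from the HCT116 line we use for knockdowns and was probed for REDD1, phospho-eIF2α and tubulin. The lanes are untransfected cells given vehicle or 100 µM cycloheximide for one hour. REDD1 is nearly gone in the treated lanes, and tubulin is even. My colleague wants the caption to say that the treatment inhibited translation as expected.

Can I trust REDD1 for this? I would not use a normal band to vouch for translation after days of synthetase knockdown, because production and turnover can both adjust and a large deficit can go unseen. These cells had no knockdown, though, and only an hour of drug. A short-lived protein should vanish quickly when its synthesis stops, and that is what I see. REDD1 is a suitable qualitative check for such an acute block. I will approve the caption and include the dose and time, with no further experiment.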